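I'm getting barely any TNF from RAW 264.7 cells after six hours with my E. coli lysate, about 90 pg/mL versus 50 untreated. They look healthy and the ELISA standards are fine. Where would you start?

I'd start with how the lysate was prepared, since E. coli should give thousands of pg/mL by six hours.

1. Too little LPS may be reaching the cells. Spinning or filtering can remove it with the debris, especially after lysozyme or cationic peptide treatment. Try uncleared lysate at 10^5 to 10^7 cell equivalents/mL.
2. The cells may respond poorly. Thaw a low-passage, mycoplasma-free vial and stimulate in 10% serum.
3. Something like polymyxin may be neutralising the LPS. If so, lyse by sonication in PBS.

One plate separates these. Using 10^5 cells per well, compare crude lysate, your usual preparation, 100 ng/mL LPS, and LPS plus lysate. Activity in crude but not processed lysate means processing losses, weak LPS implicates the cells, and a suppressed spike means inhibition.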